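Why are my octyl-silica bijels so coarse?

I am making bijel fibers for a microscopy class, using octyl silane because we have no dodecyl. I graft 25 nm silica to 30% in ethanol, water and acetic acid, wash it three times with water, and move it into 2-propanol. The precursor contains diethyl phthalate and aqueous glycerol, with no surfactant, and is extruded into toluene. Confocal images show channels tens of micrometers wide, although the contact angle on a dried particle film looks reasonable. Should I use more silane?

Check the pH of your washed particles first. Three water washes leave an acetic acid grafting batch near pH 3, and the last aqueous pH influences particle charge even in 2-propanol.

While the particles are still in water, add 0.1 M NaOH until a meter reads pH 7–8. Go slowly, because silica dissolves above pH 10. Then centrifuge and redisperse in 2-propanol twice, ending at 30–40 wt% solids.

You might expect charge to hinder adsorption and coarsen the network, but with dodecyl silica the more ionized particles give domains roughly ten times finer. Your contact angle cannot rule this problem out, since it changes little with pH.

Your grafting level is already sensible for octyl chains, which need about 25–35%. Aim for micrometer-scale channels, as octyl may not reach the sub-micrometer sizes that dodecyl does. The best pH and coverage depend on each other, so cast 25%, 30% and 35% at both pH 7 and pH 8. Compare them with your present fibers from center to edge, because a fine rim can surround a coarse core.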